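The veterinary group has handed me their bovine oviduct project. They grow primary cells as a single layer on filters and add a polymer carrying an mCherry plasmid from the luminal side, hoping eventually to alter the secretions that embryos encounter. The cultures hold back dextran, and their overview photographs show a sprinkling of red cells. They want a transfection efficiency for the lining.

Are those red cells actually part of the lining? Dextran cannot reveal unpolarized stragglers lying on top, where the polymer lands first, so I can't just count the highest cells.

I need confocal side views with nuclei, outlines and junctions stained. Red cells sharing the junctional belt go in one column, divided by all cells in the sheet. Those above it get another column. The lining might also have pushed them out after uptake, so I'll withhold the word "artifact" until I've checked untreated filters, earlier fixations and luminal rinses.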